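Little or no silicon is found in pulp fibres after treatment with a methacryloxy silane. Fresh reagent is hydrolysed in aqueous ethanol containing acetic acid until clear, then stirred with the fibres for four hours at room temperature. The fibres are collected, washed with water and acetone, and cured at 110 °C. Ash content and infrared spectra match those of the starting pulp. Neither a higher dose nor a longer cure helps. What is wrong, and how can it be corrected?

You are most likely washing the silane off before it has bonded. At room temperature, hydrolysed silane mainly adsorbs to cellulose through hydrogen bonds. It becomes fixed by condensation during drying and heating, so washing first leaves almost nothing to cure, whatever the dose.

Filter the treated fibres without rinsing, air dry them, and cure at 110 to 120 °C for two hours. Only then wash or Soxhlet extract with acetone. A reasonable starting bath is 2 to 5 wt% silane in 80:20 ethanol/water at pH 4 to 5, hydrolysed for an hour.

To confirm the cause, split one batch and wash half before curing and half afterwards. Compare ash and the ester carbonyl band near 1720 cm⁻¹, since cellulose obscures the siloxane bands. Keep a cured, unwashed sample too.

If that sample has little silicon, most of the silane left in the filtrate. Spray on a solution supplying 5 to 10% silane by fibre weight, or evaporate the whole slurry before curing. If silicon is present but washes out, check that the fibres dry fully and reach curing temperature, spreading them thinly. Avoid much higher temperatures, which can yellow the pulp and polymerize the methacrylate.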